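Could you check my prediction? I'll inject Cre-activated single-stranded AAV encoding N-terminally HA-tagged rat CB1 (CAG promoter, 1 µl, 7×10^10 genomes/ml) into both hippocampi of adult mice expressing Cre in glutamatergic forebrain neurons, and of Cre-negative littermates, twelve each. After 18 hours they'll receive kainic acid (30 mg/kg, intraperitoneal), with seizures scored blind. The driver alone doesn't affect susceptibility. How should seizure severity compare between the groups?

Single-stranded AAV has to reach the nucleus, uncoat and become double-stranded before Cre can activate it. Then CB1 must be made and transported to terminals, where it restrains glutamate release. Expression usually builds over days and takes roughly two to four weeks to become robust. At 18 hours, I'd expect almost no extra receptor at synapses, especially beside the native supply. Both groups share the fresh surgery, and the driver itself is neutral.

So seizure severity should be about the same in both groups, which would tell you nothing about whether extra CB1 protects. Wait three to four weeks before giving kainate, and confirm expression by HA staining.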